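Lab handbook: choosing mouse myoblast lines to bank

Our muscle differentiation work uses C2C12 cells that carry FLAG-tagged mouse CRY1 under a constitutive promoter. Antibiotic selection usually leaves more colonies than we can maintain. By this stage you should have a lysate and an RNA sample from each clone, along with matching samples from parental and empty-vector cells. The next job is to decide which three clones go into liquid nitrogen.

Most people would first keep whichever clones contain more CRY1 than parental cells. Never require this, even for triage.

1. Keep every clone showing full-length FLAG-CRY1, however faint. CRY1 represses its own gene and its stabilizing PER partners, so total protein can fall despite plentiful mRNA.
2. Measure Dbp mRNA in all of them, because this direct target reports activity.
3. Bank clones whose Dbp reproducibly falls beyond the variation among controls, since repression is what we need.

Evidence for the protein drop is limited, so check it with an anti-CRY1 blot without demanding it.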